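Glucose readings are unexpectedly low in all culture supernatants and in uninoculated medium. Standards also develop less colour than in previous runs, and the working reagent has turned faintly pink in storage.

The working reagent has most likely deteriorated. Assuming this is a glucose oxidase/peroxidase assay, the pink colour means that dye is forming in storage, and the weak standards suggest lost enzyme activity. Make fresh reagent, then compare old and fresh on a water blank, new standards and uninoculated medium.

1. If fresh reagent restores the colour and the medium reads correctly, discard the old batch. Store the replacement at 4 °C in the dark, in small portions to avoid contamination.
2. If both give weak standards, check the kit's expiry, the wavelength and the incubation conditions, then try another lot. Let standards made from powder stand for a few hours, because the enzyme only uses the beta form of glucose.
3. If the standards recover but the medium stays low, spike it with a known amount of glucose. Poor recovery suggests interference from reducing agents such as cysteine or ascorbate, so dilute further or use a hexokinase assay. Full recovery points to the medium itself, so remake it with separately sterilised glucose.

Rerun the affected supernatants, diluted into the linear range, rather than applying a correction factor, since failing reagent may not respond proportionally. Keep them frozen until then, and include standards and uninoculated medium in every run.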